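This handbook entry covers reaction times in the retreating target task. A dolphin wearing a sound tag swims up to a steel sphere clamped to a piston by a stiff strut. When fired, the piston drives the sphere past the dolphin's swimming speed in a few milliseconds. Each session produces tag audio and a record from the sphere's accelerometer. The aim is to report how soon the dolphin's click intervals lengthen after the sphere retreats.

1. Consider how force reaches the sphere. Where a slack line pulls it, the line tightens and turns it first, so the sensor can fire about 100 ms before the echo range reverses. Such rigs need time zero from the echoes. Our strut moves the sphere at once, so sensor onset and echo change effectively coincide.

2. Synchronize the tag and accelerometer clocks, because any offset passes straight into the latency.

3. Set time zero at the first acceleration transient. It is sharp, and on this apparatus it marks movement the dolphin can detect. Apply no correction, since there is no slack to take up.

4. Calculate the fraction of click interval changes that are positive in 50 ms bins for 500 ms either side of zero. This shows when clicking slows.

5. Report the first bin after zero that exceeds chance. Obtain chance from 1,000 random trial pairings, giving one trial's buzz the other's delay from buzz start to zero, because intervals also drift in undisturbed buzzes.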